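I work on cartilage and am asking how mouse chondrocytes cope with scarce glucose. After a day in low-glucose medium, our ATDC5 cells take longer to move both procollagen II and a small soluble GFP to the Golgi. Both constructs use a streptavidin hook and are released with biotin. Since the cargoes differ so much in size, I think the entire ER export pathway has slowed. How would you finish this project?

Your cargoes differ in size but start moving by the same mechanism. Should low glucose hinder biotin entry or unhooking, both would look slow whatever export was doing. I would build two more lines.

One should carry a fluorescent secretory protein fused to self-aggregating mutant FKBP, which you disperse with 50 µM synthetic FKBP ligand. The other should have endogenous ERGIC-53 SNAP-tagged, so that nothing needs releasing.

Test all lines in normal glucose and after 2 and 24 hours of restriction, since an early slowdown may fade. Match the glucose in each trigger solution to its dish.

For triggered cargoes, sample intensity within a Golgi marker each minute until it peaks, then obtain k by fitting the fractional rise to 1 − exp(−kt). For ERGIC-53, take frames seconds apart, align new peripheral spots at appearance, and measure their initial brightening. Recycling makes that an indirect export readout.

Your pathway-wide conclusion holds up if both release systems and ERGIC-53 slow together. If only the hooked cargoes do, either release or sorting could be responsible. Raising biotin until the kinetics plateau may distinguish them, though that check is unproven.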